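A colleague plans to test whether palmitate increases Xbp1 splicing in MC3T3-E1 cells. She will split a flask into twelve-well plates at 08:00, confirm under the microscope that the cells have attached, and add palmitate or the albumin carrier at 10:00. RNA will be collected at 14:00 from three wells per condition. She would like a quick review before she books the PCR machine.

The seeding needs to move back a day. Passaging by itself causes substantial Xbp1 splicing in MC3T3-E1 cells as they attach and spread, so seeing them stuck down does not show recovery. Her harvest falls at the peak, around 6 hours after plating. Carrier wells would expose that background but leave it in place, and with less room for induction, palmitate could look weaker than it is.

Splicing returns to baseline by 24 hours. She should seed all wells together by 10:00 the previous day and keep her dosing and harvest times.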